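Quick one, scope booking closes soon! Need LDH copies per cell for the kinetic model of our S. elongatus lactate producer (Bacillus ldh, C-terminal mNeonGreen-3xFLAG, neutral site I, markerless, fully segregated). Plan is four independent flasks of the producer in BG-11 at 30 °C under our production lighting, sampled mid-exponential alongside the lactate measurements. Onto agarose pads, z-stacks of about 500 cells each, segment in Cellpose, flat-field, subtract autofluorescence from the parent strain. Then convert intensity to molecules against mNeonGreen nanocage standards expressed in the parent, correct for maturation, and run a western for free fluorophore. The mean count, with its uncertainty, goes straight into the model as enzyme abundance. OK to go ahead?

The camera will count green photons from each cell, so I'm thinking about what besides tagged LDH could add or remove them. Photosynthetic pigments are the obvious source, but chlorophyll and phycobilins emit mainly in the red, well away from mNeonGreen. The parent strain shows what a cell without the fusion looks like. Lactate production could shift pigmentation, but that should be a small error unless expression is barely above background, which the same comparison would reveal.

Pigments can also absorb some excitation and emission, and cytoplasmic pH changes with illumination. Those effects would worry me with purified standards on glass. Your nanocages carry the same fluorophore inside the same species, so they should largely cancel. Cages are spots whereas LDH is probably diffuse, but integrated intensity across the z-stacks puts both on the same footing.

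Cleaved mNeonGreen would glow just like the fusion and inflate the count, and the western addresses that directly. Immature fluorophore would hide real enzyme, but mNeonGreen matures in minutes to tens of minutes, roughly, against a doubling time of hours, so your correction should be small. Multiple chromosome copies could broaden the distribution, but full segregation removes the concern about mixed alleles, and the remaining variation belongs in the mean.

Finally, I ask whether this is the number the model needs. One fluorophore marks one LDH subunit and therefore one active site, which pairs with the usual per-site turnover number. The tag might affect activity, but the tagged strain is the producer itself, sampled alongside the lactate measurements, so abundance and flux describe the same enzyme under the same conditions.

I would book the scope and go ahead as planned. I'm fairly confident that your controls cover the main ways this count could mislead, and that the remaining risk is modest calibration error.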